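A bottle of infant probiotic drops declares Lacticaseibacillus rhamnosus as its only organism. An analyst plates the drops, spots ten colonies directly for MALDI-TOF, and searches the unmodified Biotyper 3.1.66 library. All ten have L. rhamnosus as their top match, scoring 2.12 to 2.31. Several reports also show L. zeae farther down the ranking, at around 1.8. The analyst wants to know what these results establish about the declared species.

The interpretation follows from how a name is assigned. A smear yields peaks from abundant proteins, the software scores them against each reference, and the highest score supplies the identification.

Close relatives share many peaks. An L. rhamnosus spectrum can therefore earn a moderate score against L. zeae as well.

If that spectrum fits its own species' entries poorly, perhaps through smear quality or strain differences, L. zeae can finish first. Even numerous L. rhamnosus entries cannot guarantee otherwise. The exact cause is unproven, but the sign in directly spotted probiotics on this library is a top match of L. zeae at 1.7–2.0, which calls for L. rhamnosus PCR.

Here, the top match is L. rhamnosus every time, comfortably above the usual species threshold of 2.0. These colonies did match their own entries, and the lower L. zeae hits are what shared peaks predict. The known error hides L. rhamnosus under another name and gives no reason to distrust a call of L. rhamnosus itself.

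The analyst should accept the identifications and report that the declared species was recovered.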